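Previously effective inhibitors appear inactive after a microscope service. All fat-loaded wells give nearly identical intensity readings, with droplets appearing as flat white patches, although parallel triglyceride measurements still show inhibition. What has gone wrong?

The images are almost certainly saturated. The service probably increased illumination or reset exposure or gain, so droplets in every loaded well now exceed the detector's range. Your triglyceride results show that the inhibitors still work.

Open a raw image and inspect the pixel values within the droplets:

- If they pile up at one ceiling, such as 255, 4,095 or 65,535, the acquisition is clipped. Reduce exposure, illumination or gain until the brightest droplets in induced vehicle wells reach about 70% of the range. Start at a quarter of the current exposure, turn off auto-exposure, and use the same settings throughout.
- If they vary and stay below the ceiling, the clipping is happening during display or export. Restore the original bit depth and scaling, then reanalyse the raw files.

Reimage a plate containing unloaded, induced vehicle and known inhibitor wells to confirm that distinct droplets and the inhibitor effect return. If patches persist at lower exposure, check the focus offset and ask the engineer what changed, particularly the lamp, neutral density filters and camera mode.

Clipped intensities cannot be recovered, and droplet areas from those images will be inflated, so repeat the affected imaging. Fixed plates kept cold and dark may still be usable. Imaging a fluorescent reference slide now will let you match brightness after the next service.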